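Dear student,

A label that seems specific has often just not been tried on enough kinds of cell. In fruit flies, a genetic switch believed to activate only brain neurons can produce extra sleep and then reduced sleep, apparently a rebound. The later drop probably comes from nerve cord neurons that the switch also reaches. Blocking it in the cord tests which cells deserve the credit.

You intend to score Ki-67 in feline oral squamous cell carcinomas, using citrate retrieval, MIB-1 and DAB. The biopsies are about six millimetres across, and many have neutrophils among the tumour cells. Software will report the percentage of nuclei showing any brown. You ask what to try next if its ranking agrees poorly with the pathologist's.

Your rule, like that switch, may reach more cells than you intend, with neutrophils in place of the cord neurons. In canine mast cell tumours, granulocytes often take on weak, nonspecific colour and inflate automated scores. In cats this is only a suspicion, but it would push inflamed biopsies too far up your ranking, and dividing by area would retain the false positives.

You cannot block the neutrophils, but you may be able to exclude them by shade. Look first at whether the overlays mark them positive. If so, grade nuclei by intensity, trying a strong class below 70 on a scale from 0 (darkest) to 255. Tune it until neutrophils drop out, and report strong nuclei per mm². Agreement should improve if they were responsible, although confirming that the remaining nuclei are tumour cells would take double labelling.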